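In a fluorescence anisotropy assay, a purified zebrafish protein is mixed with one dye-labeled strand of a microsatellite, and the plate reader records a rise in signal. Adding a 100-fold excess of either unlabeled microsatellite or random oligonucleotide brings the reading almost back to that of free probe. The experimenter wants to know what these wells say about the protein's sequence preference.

The rise comes from bound probe, and scarce protein distributes itself among DNAs according to concentration divided by dissociation constant, Kd. Give saturating probe weight 1. A competitor x times as abundant, with r times the Kd, has weight x/r, so the probe retains 1/(1 + x/r). For x = 100, even tenfold selectivity leaves just 9%.

The complementary strand appears nowhere in this expression, so it could bind far more tightly unnoticed. Therefore label each strand, the duplex and composition-matched scrambles of equal length, titrate protein into each, and compare apparent Kd values before concluding anything about preference.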